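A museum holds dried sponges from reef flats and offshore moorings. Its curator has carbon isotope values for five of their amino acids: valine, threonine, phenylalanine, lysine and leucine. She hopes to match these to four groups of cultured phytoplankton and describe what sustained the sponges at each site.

Write each algal value as baseline plus biosynthetic offset. Consumers roughly inherit both. Calculating δ13C minus the sample's panel mean cancels the baseline, so only the measured offsets can distinguish sources. Separation consequently belongs to a particular panel. The four groups remain distinct without lysine, but without isoleucine expect diatoms and prasinophytes to overlap, potentially making reef and offshore sponges look alike.

Evidence is limited, so fit discriminant models to cultures centred on her five, then on all six. If cross-validation confuses that pair, she must obtain isoleucine or combine them.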